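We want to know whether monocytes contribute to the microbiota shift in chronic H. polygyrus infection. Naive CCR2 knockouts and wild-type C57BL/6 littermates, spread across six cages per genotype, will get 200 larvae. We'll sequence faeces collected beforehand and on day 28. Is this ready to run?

Cage and family effects are the usual objection, but littermates in replicated cages take care of that. I'm more concerned that your second sample lies on the far side of a tissue injury, in hosts short of cells that respond to it. Where one group tolerates a procedure poorly, it ends up absent or represented by its hardiest members. You could lose the knockout samples, or mistake the flora of unusual survivors for an effect of genotype.

Unvaccinated CCR2 knockouts can die with gut haemorrhage 7–9 days after this dose, for reasons not yet established. Vaccinated ones survive, but they also clear the worms, so vaccination won't give you a chronic infection.

Try a few knockouts first, with humane endpoints and checks for weight loss, pallor and faecal blood on days 6–10. If they deteriorate, make a day 5–6 comparison of both genotypes your endpoint, accepting that it addresses early infection. A lower dose for everyone might preserve day 28, but needs its own pilot. Either way, report survival with the sequencing.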